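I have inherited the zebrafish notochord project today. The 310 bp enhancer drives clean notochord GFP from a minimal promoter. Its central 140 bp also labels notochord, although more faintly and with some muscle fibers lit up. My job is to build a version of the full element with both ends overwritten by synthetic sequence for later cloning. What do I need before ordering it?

I only know what happens when the ends are missing. Overwriting them gives different spacing and junctions, and could switch off a core that works alone. The faint signal and stray muscle already tell me that the ends contribute something. I will therefore delete the left end, the right end and both, then make three matching replacements that keep all 310 bp of length. I will score notochord and other tissues separately, beside the intact enhancer. I can commit to the synthetic ends only if that exact construct keeps the original brightness and pattern.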